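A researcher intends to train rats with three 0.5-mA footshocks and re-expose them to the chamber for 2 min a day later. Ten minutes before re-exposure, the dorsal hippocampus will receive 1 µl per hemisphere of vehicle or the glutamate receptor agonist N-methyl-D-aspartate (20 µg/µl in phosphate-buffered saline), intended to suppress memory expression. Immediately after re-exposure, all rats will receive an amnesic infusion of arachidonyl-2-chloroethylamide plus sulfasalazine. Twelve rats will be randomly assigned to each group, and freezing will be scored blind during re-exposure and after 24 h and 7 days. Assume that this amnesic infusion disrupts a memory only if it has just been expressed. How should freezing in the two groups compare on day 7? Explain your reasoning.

Vehicle rats should express the memory during re-exposure, making it vulnerable to the amnesic infusion, so they should freeze little afterwards. If N-methyl-D-aspartate (NMDA) only suppressed expression temporarily, it would protect the memory, and that group would freeze more on day 7.

That prediction requires the pretreatment to leave no lasting impairment of its own. However, 20 µg/µl is roughly 136 mM, and 20 µg per hemisphere is a dose used to make excitotoxic lesions. It will kill dorsal hippocampal neurons and may provoke seizures. A day-old contextual memory depends heavily on this tissue, so it will be impaired whether or not the amnesic infusion acts. Low freezing in these rats would therefore say nothing about the need for expression. Testing that requires a reversible, non-toxic suppressant, with controls that receive no amnesic drugs.

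Both groups should freeze little on day 7, the vehicle group because of the amnesic infusion and the NMDA group because of hippocampal damage.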